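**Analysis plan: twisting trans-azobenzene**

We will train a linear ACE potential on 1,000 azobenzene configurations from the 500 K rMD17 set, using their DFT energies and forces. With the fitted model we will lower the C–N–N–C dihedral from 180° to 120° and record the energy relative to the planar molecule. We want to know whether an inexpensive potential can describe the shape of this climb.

**Energy reference.** We will compute isolated carbon, hydrogen and nitrogen atoms with the rMD17 electronic structure settings and fix the one-body terms to those energies. The target will be E_total − 12E0(C) − 10E0(H) − 2E0(N), fitted jointly with forces and never centered.

**Justification.** The scan runs past the thermally sampled angles. There, ACE referenced to the mean training energy predicts an unphysical drop, even though the molecule stays whole. With atomic references the curve remains sensible much further and lies somewhat above DFT. The one-body term is responsible, although how it helps this torsion is unresolved. We accept the slightly worse test error that comes with it.

**Regularization.** We will find the penalty strength that minimizes validation force error and use a slightly larger one.

**Verification.** We will run DFT at eleven angles, 6° apart, from 180° to 120°. If the shapes disagree, we will add training data in that region and check a fresh scan.

**Reporting.** We will present the atom-referenced curve as a qualitative profile and take any quoted energies from DFT.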